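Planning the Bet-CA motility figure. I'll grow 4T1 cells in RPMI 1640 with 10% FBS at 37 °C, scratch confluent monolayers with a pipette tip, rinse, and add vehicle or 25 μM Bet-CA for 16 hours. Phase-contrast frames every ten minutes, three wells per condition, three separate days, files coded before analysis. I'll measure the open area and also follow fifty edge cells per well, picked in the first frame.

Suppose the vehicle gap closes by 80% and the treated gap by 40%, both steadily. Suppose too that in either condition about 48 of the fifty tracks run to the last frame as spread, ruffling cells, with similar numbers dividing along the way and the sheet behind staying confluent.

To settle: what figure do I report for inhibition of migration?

A gap can close slowly because cells move less, die or divide less, so it's worth checking which of these your movies allow. Toxicity is the obvious worry with a compound that acts on metabolism. To halve closure, though, killing would have to remove or disable a substantial share of the cells, and you would see rounding, detachment, truncated tracks or holes in the sheet. Instead, about 96% of tracked cells remain spread and ruffling in both conditions, and the sheet stays confluent. Because you pick them in the first frame, you aren't selecting survivors. Steady closure also argues against a culture that is progressively failing. Death after 16 hours remains possible, but it wouldn't explain a difference that is present throughout the recording.

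Reduced proliferation deserves a look too, since 4T1 cells in 10% serum will divide appreciably in that time. It would take a large difference in cell production to account for 40 percentage points of closure, and you see similar numbers of divisions in the two conditions. That leaves slower advance of living cells as the explanation, and I see no need to add a mitotic blocker.

Report about 50% inhibition of migration, calculated as 1 − 40/80, for 25 μM Bet-CA over 16 hours. Since both gaps close steadily and neither closes completely, this also represents a halving of the closure rate, given comparable starting widths. Show the 80% and 40% values, with the uncertainty calculated across the three days, and put the track survival and division counts alongside them. Your tracks can also show whether the cells move more slowly or less directly into the gap, but either way the 50% figure stands.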